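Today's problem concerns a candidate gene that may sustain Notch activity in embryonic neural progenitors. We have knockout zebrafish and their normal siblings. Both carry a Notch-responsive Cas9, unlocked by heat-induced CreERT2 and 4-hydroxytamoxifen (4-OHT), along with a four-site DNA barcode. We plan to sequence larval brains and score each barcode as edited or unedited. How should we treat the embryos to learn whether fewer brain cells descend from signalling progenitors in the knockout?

Give both genotypes an early shock followed by sixteen short pulses. Cre excision is permanent, so you might expect one shock to suffice. Yet in marker-positive fish with this recorder, one shock edits roughly a fifth of mappable brain barcodes, while cycling edits roughly four-fifths. Three widely spaced shocks look barely better than one on a gel. With weak induction, you would be counting missed cells as cells that never signalled.

So take this down. At 8 hours post-fertilization, give 35 minutes at 37°C, then 10 µM 4-OHT overnight at 28.5°C. At 24 hours, put barcode carriers singly into PCR tubes with 100 µl of 10 µM 4-OHT in embryo medium. Run sixteen cycles of 25 minutes at 37°C and 45 minutes at 28.5°C, refreshing the drug after cycle four. Finish with four hours in dishes of 10 µM 4-OHT at 28.5°C, and raise fish expressing the Cas9 marker.

Losses in Cas9-expressing fish aren't established, so count them from the outset. You will get larger deletions, but our yes-or-no score tolerates those, so we cycle both groups.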